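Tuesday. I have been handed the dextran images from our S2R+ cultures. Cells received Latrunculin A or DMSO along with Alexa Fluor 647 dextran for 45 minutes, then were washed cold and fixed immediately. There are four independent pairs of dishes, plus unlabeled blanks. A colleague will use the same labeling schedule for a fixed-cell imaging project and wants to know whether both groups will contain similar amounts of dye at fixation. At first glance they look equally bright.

An actin drug and a long pulse make me stop for a moment. These cells can expel fluid within minutes, and latrunculin slows exit as well as entry. If I were asked how fast fluid enters, equal brightness could conceal a large defect, and I would need a 1-minute pulse and a separate efflux chase.

But my colleague needs the amount present at fixation after this exact schedule. That is net accumulation, which these images measure directly. Whatever balance of entry and exit produced it will also apply to her samples, so extra kinetics would not change the answer.

I will do the usual analysis. I will check for matched settings and saturation, outline the cells, subtract the blank signal, and average integrated fluorescence within each dish. Then I will calculate the four drug/DMSO ratios and report their geometric mean with a 95% confidence interval.

If that interval lies within the difference she can tolerate, I will tell her that the groups hold comparable amounts of dextran at 45 minutes and she can proceed.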